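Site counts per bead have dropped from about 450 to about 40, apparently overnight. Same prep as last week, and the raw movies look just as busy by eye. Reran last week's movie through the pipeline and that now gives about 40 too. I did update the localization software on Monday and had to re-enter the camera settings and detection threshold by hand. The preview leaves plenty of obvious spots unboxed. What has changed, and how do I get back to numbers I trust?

The analysis has changed, since the same movie now gives a different answer. Most likely the detection threshold is effectively too high, either from a typo or because the update changed its units or meaning. Your raw data should be fine.

1. Find last week's settings, often saved in a metadata file beside the localizations, and compare every field.
2. Check the baseline, electrons per count, EM gain, quantum efficiency and pixel size first. If detection works in photons, a wrong gain makes every spot look dim.
3. On last week's movie, lower the threshold until obvious spots are boxed in early, middle and late frames, while empty background stays nearly clear. Missed blinks lengthen the apparent dark times, which lowers the site count.
4. Rerun that movie and compare with the old output. You want about 450 sites, with similar localization totals and photon counts. If spots are boxed but counts stay low, check the filters, linking, exposure time and kinetic calibration.
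5. If it still disagrees, install the previous version separately and run it with the old settings. Recovering 450 there points to the update, so use the old version for now.

Once they agree, reprocess everything analyzed since Monday, including any calibration data. Save the settings with the version number, and keep that movie as a test for future updates.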